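A hasty reader would decide that worms don't need the gene ceh-17 for sleep, since the stock-centre mutant sleeps roughly normal amounts around moulting. After crossing to wild type, however, the mutant sleeps less. The rest of the stock's genome conceals a real defect.

Flies offer the opposite error. A stock called repo-GAL4 is used to switch on a blocking gene in glia, but can stall the dismantling of nerve-muscle junctions all by itself, for unknown reasons. Unless it is tested alone, glia get too much credit. In both cases, a property of the strain passes for a property of the thing being tested.

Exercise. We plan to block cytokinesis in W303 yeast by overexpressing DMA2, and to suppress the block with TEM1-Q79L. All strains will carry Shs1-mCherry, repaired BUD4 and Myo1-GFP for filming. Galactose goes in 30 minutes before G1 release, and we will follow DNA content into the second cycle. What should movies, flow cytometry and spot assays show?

Solution. One version of a laboratory stock underlies every comparison, so anything it contributes will look like the suppressor's behaviour. What corresponds to the worm and fly backgrounds is BUD4, which W303 normally carries in truncated form. The analogies cannot give the direction, which is a particular and unexplained fact about this system.

Expect septin clearance and ring constriction in most suppressed cells, and growth on plates, but failed division by cytometry. With the native truncation, division is rescued too. Using only repaired strains therefore understates what TEM1-Q79L can do.

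Cleaning up the stock is no remedy here, since the repair changes the answer. Build control, defect, suppressor and combined strains with each allele, using the native truncation and not a deletion. Run cytometry and spots on all eight. Film the repaired four and at least the truncated defect and combined strains, then tabulate clearance, constriction, division and growth by allele.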